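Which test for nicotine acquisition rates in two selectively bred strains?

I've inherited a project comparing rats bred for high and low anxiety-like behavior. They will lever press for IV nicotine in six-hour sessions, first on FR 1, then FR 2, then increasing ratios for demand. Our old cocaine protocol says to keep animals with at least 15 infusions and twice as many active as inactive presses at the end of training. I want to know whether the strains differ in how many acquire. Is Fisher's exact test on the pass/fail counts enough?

Fisher's test is fine, but that protocol could give it misleading counts. With a weak reinforcer like nicotine, some rats take a lot while hitting both levers, and only sort out the levers when infusions get expensive. If one strain does that more often, cutting at FR 2 exaggerates the difference and leaves you demand curves from quick discriminators only. **Keep the high-intake rats running even if they fail the lever ratio.**

Write this down for both strains before starting:

1. Drop the 15-infusion rule. Six hours can produce plenty of infusions with no drug in the syringe, so run a saline group per strain alongside, with identical cues and schedules.
2. Starting on day three, use a moving three-day average. Your intake bar is the upper 95% confidence limit of that strain's saline mean on those days: mean + t × SD/√n, with n saline rats and n − 1 degrees of freedom. Your lever bar stays at 2:1.
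3. Verify patency after FR 2 and take catheter failures out of the analysis.
4. Send on the rats clearing both bars, plus those clearing only intake.
5. If an intake-only rat reaches 2:1 in your preset escalation window (say, three consecutive sessions), call it a late acquirer and use its demand data. Don't hold it to the intake bar again, as rats consume less at higher prices.
6. Label the low-intake rats and the never-discriminators as non-acquirers.
7. Give the proportions after FR 1, after FR 2, and with late acquirers included. The first two are the ones to use for learning speed.

This hasn't been widely validated, and extra practice, exposure, or age could explain late discrimination as well as price does. So check your own data. Make a table of who failed which bar, since you gain little if every failure has saline-level intake. Run demand with and without late acquirers, and intake for everyone and for acquirers only. Put the saline rats through both criteria too, because individuals can exceed a limit for the mean. Finally, losing significance doesn't prove the strains are alike.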